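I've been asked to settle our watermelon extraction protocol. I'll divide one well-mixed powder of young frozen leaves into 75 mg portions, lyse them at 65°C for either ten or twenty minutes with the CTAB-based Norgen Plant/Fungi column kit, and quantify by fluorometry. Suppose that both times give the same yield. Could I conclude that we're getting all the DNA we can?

Plant-to-plant variation might ordinarily mask a difference, but every portion comes from the same powder.

The gap is that my comparison runs only from strong to stronger. When an input does harm as well as good, the best setting may lie below everything tried. In yeast engineered to destroy a protein on demand, making a great deal of the necessary receptor can remove less target than making a moderate amount, possibly because the surplus keeps target and degradation machinery apart.

Both my treatments are hot, and both might dissolve polysaccharides that reduce column binding, though that explanation is conjecture. Matching yields could be equally depressed yields, and I would write the loss into our protocol as its maximum.

So I could conclude only that the extra time adds nothing detectable. Young watermelon leaves generally give about one and a half times as much DNA in this kit when lysed without heat. I'll split about ten separate powders into equal pairs, give them ten minutes at 25°C or 65°C, and change nothing else. I'll adopt 25°C if fluorometry confirms the gain, with A260/A230 near 2.0–2.2 and an intact band on a gel.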